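A surface that we call inert still offers countless weak contacts, and together they can hold a molecule surprisingly well. Take the plastic film on an electron microscope grid. Block it on ice, warm it up, and microtubules can stick anyway. They lie against your specimen by accident, and you record an association.

Or take the dye indocyanine green, loaded into thin tubing to test a photoacoustic scanner. You can get a ring-shaped image and a displaced spectrum, probably from dye piling up on the wall. So unnoticed sticking can change both how much you count and what properties you measure.

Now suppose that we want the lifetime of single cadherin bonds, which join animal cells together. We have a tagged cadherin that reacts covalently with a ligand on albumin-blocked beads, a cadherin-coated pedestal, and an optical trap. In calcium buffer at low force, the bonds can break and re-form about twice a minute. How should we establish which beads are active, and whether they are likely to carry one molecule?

We are again exposing protein to a solid and hoping that it lands only where invited. Think of the albumin as that blocked film. Cadherin stuck there would raise our count, and, like the dye, might report the wrong property: how long its own footing lasts. With an actin-binding protein, such beads can bind once and then stop, probably because the pull removes the molecule. For cadherin that is a suspicion, so let's test it.

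Make a twin batch with the ligand left out, and give it the full cadherin fusion. Beads with no protein, or with the tag alone, won't tell you. Test each bead for three minutes, and call it active only if it bears load on at least two separate occasions. The twins should almost never manage that. Dilute until about a tenth qualify, when roughly 5% of those are predicted to carry several molecules. Then take your lifetimes only from beads that keep rebinding and always release in one step.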